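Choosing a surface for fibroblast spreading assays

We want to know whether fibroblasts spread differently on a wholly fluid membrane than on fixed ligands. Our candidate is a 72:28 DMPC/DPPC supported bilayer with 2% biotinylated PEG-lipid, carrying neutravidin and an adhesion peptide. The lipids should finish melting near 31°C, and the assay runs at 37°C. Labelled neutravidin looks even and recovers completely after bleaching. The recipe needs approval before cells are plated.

1. Image the bilayer by atomic force microscopy both before and after adding neutravidin, because binding can create domains that a lipid phase diagram does not predict. Scan 3 µm fields at 37°C, add the assay's protein loading in the liquid cell, and rescan an hour later. Look for new patches a few hundred nanometres wide or smaller.

2. Compare diffusion with protein-coated DMPC at 37°C, matching support, anchor fraction and loading. Even fluorescence and complete recovery are insufficient, since anchors travel around patches too small to resolve. Use D = 0.224w²/t for a brief, uniform circular bleach of radius w and recovery half-time t. A repeatable shortfall of even 10–20% suggests obstacles.

3. Scan the coated DMPC too, and test whether warming reversibly removes any patches. This helps exclude protein clusters, although gel identity remains an inference.

4. If domains appear, raise the DMPC content until D is well inside its plateau, and approve that recipe. Otherwise, spreading attributed to a wholly fluid membrane could partly reflect gel islands beneath the cells.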